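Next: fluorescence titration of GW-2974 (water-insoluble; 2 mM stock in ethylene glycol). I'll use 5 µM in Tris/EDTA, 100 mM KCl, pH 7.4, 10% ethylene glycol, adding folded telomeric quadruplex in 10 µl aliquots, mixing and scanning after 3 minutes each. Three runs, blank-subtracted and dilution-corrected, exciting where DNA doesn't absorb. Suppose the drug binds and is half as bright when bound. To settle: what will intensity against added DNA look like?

If I imagine this titration giving a reproducible but wrong curve, the step I'd suspect is the drug sitting in mostly aqueous buffer while I mix and scan. Precipitation, sticking to surfaces or degradation would lower the signal with time, and time increases alongside added DNA. Blank subtraction and dilution correction wouldn't reveal that, and all three runs could agree.

How much loss would it take? Binding removes half the signal, so a drift of a few percent would only nudge the fit, whereas mimicking binding would require losing tens of percent in roughly an hour. A compound described as water-insoluble can still stay dissolved at 5 µM, which is only about 2 µg/ml, and the 10% glycol helps. This heteroaromatic compound also has no readily hydrolysed group at pH 7.4, and brief scans should cause little bleaching. I can't exclude some drift, but I have no reason to expect it to dominate. One mock titration with buffer aliquots on the same schedule would measure it.

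I also wonder whether the aliquots change the solvent, since the drug's brightness may depend on glycol content. If the DNA stock lacks glycol, ten additions to a typical 2 ml cuvette would lower it only from 10% to about 9.5%, which is far too little to imitate twofold quenching. The DNA doesn't absorb the excitation light, and three minutes should be ample for binding to a prefolded quadruplex.

I therefore expect corrected intensity to fall with added DNA, fastest at first, and level off at about half its starting value once the drug is all bound. It should follow F/F₀ = 1 − 0.5 × fraction bound, reaching 75% when half is bound. Weak binding will give a roughly hyperbolic curve, while a Kd well below 5 µM will give a nearly straight decline with a sharp bend, so I'd fit an equation that allows for depletion.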